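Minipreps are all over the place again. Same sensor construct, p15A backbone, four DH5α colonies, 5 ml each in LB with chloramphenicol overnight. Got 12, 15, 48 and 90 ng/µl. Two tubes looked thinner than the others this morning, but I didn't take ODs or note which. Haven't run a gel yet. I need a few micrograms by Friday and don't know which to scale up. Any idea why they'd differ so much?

My best bet is that the sensor burdens the cells and the cultures grew unevenly. Don't pick the 90 on yield alone. Assuming a 50 µl elution, 12 to 15 ng/µl is ordinary for p15A, so the low preps may be the correct ones.

These are the causes I'd consider, likeliest first:

1. The cultures reached different densities. Inoculum size can do this, but so can a mutation that inactivates the sensor and lets cells grow faster. Use fresh colonies, keep expression off and compare yields per OD.
2. RNA or genomic DNA is inflating the high readings. Look for a low smear or a very high band, with less plasmid than the reading predicts. Use fresh RNase A and don't vortex during lysis.
3. Recovery varied. Resuspend pellets completely, check the lysis buffer for precipitate and elute with buffer at 60 °C.

Run the gel today, with 10 µl of each prep uncut and another 10 µl digested to release the insert. Equal volumes will show whether the differences are real. Reject anything with extra or shifted digest bands, including the backbone. Send the rest for overnight whole-plasmid sequencing if you can, concentrating the weak preps if needed, since a digest misses point mutations.

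Tonight, start two clones with correct digests, each in 50 ml of LB with 25 µg/ml chloramphenicol in a 250 ml flask. If any backbone ran about 1.3 kb too large, grow the correct clones at about 10 µg/ml instead, with a plain DH5α control, since the drug can select for host IS10 inserted upstream of cat. Use the original colonies if possible, or retransform if no cells remain, which costs a day. Harvest at about 16 hours, record the ODs and save glycerol stocks. Use a low-copy midiprep protocol, or five miniprep columns per clone with doubled resuspension, lysis and neutralisation volumes. Even your worst yield scales to about 6 µg.

If the 48 or 90 has a suitably bright band and the right sequence, you already have roughly 2 or 4 µg, which may cover Friday.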